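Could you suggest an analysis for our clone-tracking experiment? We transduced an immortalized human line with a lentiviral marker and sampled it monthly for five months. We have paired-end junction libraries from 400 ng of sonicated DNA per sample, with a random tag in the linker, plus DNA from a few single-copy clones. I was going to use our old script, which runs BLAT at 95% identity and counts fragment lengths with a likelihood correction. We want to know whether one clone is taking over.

Every read from an integration comes from the same flank, randomly sheared. If that flank differs from the reference, your cutoff can discard the entire clone. Large clones also run out of distinct lengths, so even corrected counts understate them.

Use BWA-MEM, filtering on mapping quality and three exactly matching junction bases instead of identity. Divide each site's distinct tags by the total across sites, and cross-check with raw reads. The evidence comes from one cell line, so test your settings on your single-copy clones, both pure and diluted to 50% and 75% in polyclonal DNA.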